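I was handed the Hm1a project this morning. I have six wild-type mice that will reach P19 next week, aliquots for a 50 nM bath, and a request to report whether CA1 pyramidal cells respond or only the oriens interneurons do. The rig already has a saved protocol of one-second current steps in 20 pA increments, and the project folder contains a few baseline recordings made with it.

If that protocol showed nothing, I could not conclude much, since responsive cells can keep the same firing rate. I need synaptic input poised at threshold, where a few extra millivolts become visible.

I will record around −60 mV, leave out blockers, and tune Schaffer collateral shocks to give four to six spikes per ten at 1 Hz. Then I will tape down the intensity knob, add Hm1a, and repeat, comparing probabilities by group. I should expect increases in both cell types. Intact inhibition is no reason to predict unchanged pyramidal cells.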